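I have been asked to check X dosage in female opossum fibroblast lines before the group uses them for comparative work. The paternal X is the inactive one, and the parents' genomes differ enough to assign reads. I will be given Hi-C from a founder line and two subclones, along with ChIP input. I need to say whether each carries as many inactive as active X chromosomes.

The natural first move is to total the paternal and maternal X reads and normalize to the genome. In DNase Hi-C of hybrid mouse fibroblasts, though, that overcounts the inactive X by some 10–20%. The surplus lies in cis pairs, and counting only trans pairs, which link separate chromosomes, removes nearly all of it. Opossum libraries may share the bias.

I won't lean on the founder to cancel it, given that edited mouse clones can be more inflated than their parent. Each library gets its own calculation.

I'll keep primary alignments with MAPQ of at least 30, drop duplicates and pull out allele-assigned trans pairs. From their ends I'll compute (paternal X / maternal X) divided by (paternal genome / maternal genome), looking over the autosomes for anything that tilts the baseline. Then I'll run the same calculation on all pairs and on the ChIP input.

An excess seen only with all pairs I'll read as cis bias. I'll hand over the trans ratios, defer to the input where they clash, and request a karyotype for any line that still looks unbalanced.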